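A combined measure can conceal a strong response in one of its ingredients. Mice choosing left or right tend to change sides after a mistake while attentive. During lapses they stick to one side, and pooling all trials can cancel or reverse the attentive pattern.

In fruit flies, parts of the brain are distinctly larger in males. Because these parts straddle the conventional compartments, volumes measured by compartment mix them with similar-sized tissue in both sexes and obscure the difference.

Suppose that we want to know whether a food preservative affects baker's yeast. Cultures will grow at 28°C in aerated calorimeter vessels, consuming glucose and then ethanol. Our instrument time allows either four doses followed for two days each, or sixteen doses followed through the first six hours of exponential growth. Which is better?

The short runs yield one figure for a many-part process, inviting the same concealment. Maximal rate and nutrient saturation could oppose each other like the mice's two states. Ethanol growth could be the overlooked region, and no reanalysis can recover it if unrecorded. An active preservative might seem inactive.

Choose the long runs. In lactic acid bacteria, an inhibitor can spare initial growth while reshaping a later phase; in yeast this is a suspicion to test. Plot heat flow against cumulative heat, checking that heat tracks biomass within each phase. Fit glucose and ethanol growth separately, and compare each phase's maximal rate and apparent nutrient affinity with the untreated values.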